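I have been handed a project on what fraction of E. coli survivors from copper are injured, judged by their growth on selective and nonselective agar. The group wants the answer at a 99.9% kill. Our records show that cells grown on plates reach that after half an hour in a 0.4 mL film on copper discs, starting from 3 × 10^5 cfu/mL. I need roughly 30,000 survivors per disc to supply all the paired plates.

I should raise the suspension to about 7.5 × 10^7 cfu/mL and leave growth and timing alone. That comes from density = survivors / (volume × 10^(−R)), with 30,000 survivors, 0.4 mL and a log reduction R of 3.

Adding up copper-binding sites might persuade me that so many cells need longer on the disc. Yet killing on wet copper metal appears nearly level between 10^5 and 10^9 cfu/mL. Extra time would probably overshoot the kill at which I am meant to score injury.

The bigger danger is bulking up in a flask, since liquid-grown cells die less readily. I will scrape more plates into 1/500 nutrient broth.

Support for a level response is limited, and reports from other labs conflict. Before scoring injury, I will expose old, intermediate and new densities together, using three independent cultures and time-matched inert controls. From nonselective counts I will regress R on log10 density and inspect the slope's confidence interval. Our records cannot serve as the baseline, because R can wander by a log between runs.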